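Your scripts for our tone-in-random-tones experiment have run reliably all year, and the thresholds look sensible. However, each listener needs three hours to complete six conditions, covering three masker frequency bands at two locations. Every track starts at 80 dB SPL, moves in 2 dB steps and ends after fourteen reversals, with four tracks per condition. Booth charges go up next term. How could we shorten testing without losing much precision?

You can probably get this down to about an hour and a half by starting nearer threshold, using larger early steps and running three shorter tracks per condition. At present each track costs about seven and a half minutes including breaks, and with a two-down, one-up rule, a 40 dB descent uses 40 trials before telling you much.

I would use 8 dB steps until the second reversal, 4 dB until the fourth, and 2 dB for six more, averaging those last six. Keep your current up-down rule so that you estimate the same point on the psychometric function. Start each condition's first track at 80 dB SPL, and later ones about 15 to 20 dB above that listener's previous threshold. Keep those first trials clearly audible, because they remind people what to listen for.

Run three tracks per condition, adding a fourth only when they span more than about 10 dB. Dropping from four to three raises the standard error by about 15%, and shorter tracks will add a little more. With random maskers, listeners usually differ far more than that, so group means will barely suffer. I would keep all six conditions, running each once per round in a fresh random order.

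Before changing anything, reanalyze this year's data using only the first ten reversals of the first three tracks. If thresholds stay within about 2 to 3 dB and your band and location effects hold, go ahead. If the first track is consistently worse, keep a short practice run. Then compare both versions in four or five listeners, particularly if you plan to pool old and new data.

If tracks wander, stay at 4 dB for the final steps, which suits shallow psychometric functions. If you need precise individual thresholds, keep four tracks and take just the savings from the faster descent. Finally, check the scripts for fixed pauses, and move consent and instructions outside the booth.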